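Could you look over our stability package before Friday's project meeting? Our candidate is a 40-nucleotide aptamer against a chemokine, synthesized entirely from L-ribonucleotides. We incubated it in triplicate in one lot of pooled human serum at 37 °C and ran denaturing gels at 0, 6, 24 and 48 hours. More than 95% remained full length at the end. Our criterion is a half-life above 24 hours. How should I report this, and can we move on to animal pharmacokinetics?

Human sera differ widely in nuclease activity, enough to change the half-life of a conventional 2′-modified aptamer more than tenfold. For such molecules, passing a cutoff in one pool says little. I would normally ask for several sera, time points starting within minutes, and a clinically validated aptamer tested in parallel.

Your candidate, however, is made entirely of L-RNA. Serum nucleases act on natural D-nucleic acids and essentially do not cleave their mirror images. A serum richer in those enzymes would therefore not be expected to change your answer, and your ordinary test is adequate.

Go ahead as planned. Normalize each full-length band to time zero, and show the three replicates with the serum lot and fraction. State the half-life as greater than 48 hours, since a nearly flat curve cannot support an extrapolated value. Confirm that the incubated material still binds the chemokine, and record the criterion as met.

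Then proceed to pharmacokinetics. The kidneys can rapidly clear an intact oligonucleotide of this size, so circulation time is your next question.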